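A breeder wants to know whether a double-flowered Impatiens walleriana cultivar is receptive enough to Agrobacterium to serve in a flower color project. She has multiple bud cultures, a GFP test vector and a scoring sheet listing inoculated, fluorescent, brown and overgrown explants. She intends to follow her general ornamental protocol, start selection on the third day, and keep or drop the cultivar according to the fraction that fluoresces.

A low score on that schedule could condemn a usable cultivar. To see why, consider that a useful explant must both express the gene and stay healthy. For N explants co-cultured for t days, the expected count is N × E(t) × H(t), where E is the fraction expressing and H is the share of those remaining healthy.

Ordinary protocols stop early because bacterial overgrowth lowers H. In impatiens clusters, however, E stays small until six or seven days, when it approaches a third, for unknown reasons. The product can therefore be large only if H is protected that long. Almost dry paper supplies this protection for as many as ten days.

It follows that she should drain the clusters and keep ten per 100 mm dish on agar-free filter paper with about 40 µL of inoculation medium, in the dark at 24°C, for six days.

Since the curve is thinly documented, she should also compare three, five, six, seven and nine days, score at one fixed time after inoculation, and adopt the shortest period giving near-peak expression and healthy regeneration.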